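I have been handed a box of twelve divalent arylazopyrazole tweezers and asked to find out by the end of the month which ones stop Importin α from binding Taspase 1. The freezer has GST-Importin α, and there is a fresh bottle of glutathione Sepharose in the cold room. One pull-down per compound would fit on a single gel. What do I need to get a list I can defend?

That single gel is tempting, but most of these compounds stick to the resin, so I would probably throw away real inhibitors. For any lane I want to use, I need a companion tube of bait-free beads, prey and compound at the same concentration. If it stays yellow after washing, or holds prey differently from solvent, that lane tells me nothing.

So I should order the Cy5-labelled Taspase 1 loop and measure anisotropy. I will use 50 nM peptide in PBS at 25 °C and get a baseline KD by titrating Importin α. Then I will repeat with 20 µM tweezer, added before the partner, since bench experience says it will not break up a tight complex. My titrant must contain matching peptide and tweezer. I will log intensity too, so I do not mistake quenching for competition.

Quadratic fits give me each KD ratio. I need plateaus and confidence intervals, because a high R² can hide an imprecise value.

A dilute loop may flatter these compounds. I will therefore reserve the last week for testing the biggest reproducible shifts on whole Taspase 1, without beads.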